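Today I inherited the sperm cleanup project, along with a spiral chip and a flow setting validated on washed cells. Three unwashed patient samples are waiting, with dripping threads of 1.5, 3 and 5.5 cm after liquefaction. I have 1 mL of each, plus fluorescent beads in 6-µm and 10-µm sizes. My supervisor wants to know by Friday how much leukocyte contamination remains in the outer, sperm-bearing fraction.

My instinct is that 50-fold dilution should make all three behave like buffer, but I can only expect that of the thinnest. In the thickest, most 10-µm beads could initially land in the sperm fraction, and the middle sample is suspect too. Sperm and their 6-µm tracers would look fine throughout, so they can't reassure me.

What I need is enough passes to get beyond conditioning. The first one or two seem to clear gel-like material that pushes big particles off the inner wall, although that mechanism isn't established. The remaining passes do the cleaning.

I'll bring each sample to 50 mL, spike in both beads and keep the inherited flow setting. Only the outer output goes back in. Four rounds should leave about 3 mL, so I must check that the rig holds back less.

For each round, I'll log sperm recovery and the fraction of large beads retained. The product of those bead fractions is Friday's carryover figure. Images should show the large beads returning inward, or else I'll dilute further or prewash. Beads are only proxies, so I'll also stain for leukocytes.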